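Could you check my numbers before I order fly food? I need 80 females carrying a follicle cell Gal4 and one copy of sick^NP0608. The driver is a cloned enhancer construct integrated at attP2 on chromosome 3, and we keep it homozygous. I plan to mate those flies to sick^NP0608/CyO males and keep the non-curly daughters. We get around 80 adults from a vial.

Your plan is sound. Trouble with this allele arises when the driver itself disrupts *sickie*. That is true of 109-30-Gal4, which fails to complement sick^NP0608 and leaves almost no adults carrying both. Your construct is at attP2, on a different chromosome from *sick*, so the driver parent contributes an intact copy.

With only one parent carrying CyO, half the offspring should be non-curly, and half of those female. That makes 20 useful flies per vial. Order food for four vials plus a spare, and give your controls the same driver.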